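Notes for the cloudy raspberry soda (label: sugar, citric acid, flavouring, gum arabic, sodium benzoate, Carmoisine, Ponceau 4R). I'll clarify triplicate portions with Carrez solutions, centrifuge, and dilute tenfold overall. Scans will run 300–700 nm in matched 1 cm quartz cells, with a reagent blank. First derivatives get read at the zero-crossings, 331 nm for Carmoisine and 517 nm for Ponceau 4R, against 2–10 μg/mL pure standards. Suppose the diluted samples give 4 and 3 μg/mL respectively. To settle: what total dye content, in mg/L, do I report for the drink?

The standards are pure and the drink is not, so could anything left after clarification contribute at the working wavelengths? The 331 nm reading is the more exposed. To bias a first derivative, an ingredient would need an absorbance slope there that is appreciable beside the dye's.

Sugar and citric acid are essentially transparent at both wavelengths. Benzoate absorbs strongly near 225 nm and weakly near 270 nm, but has effectively finished by 300 nm. Flavouring is present in small amounts, is diluted tenfold, and should add very little at 331 nm. The gum arabic cloud would scatter light, but Carrez treatment and centrifugation remove it, and the derivative suppresses any faint, nearly flat background that remains. The reagent blank covers the Carrez solutions. At 517 nm, only the dyes absorb appreciably. Nothing on this label should shift either result enough to matter, so the pure standards are suitable.

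Both readings lie within the 2–10 μg/mL calibration range. The tenfold dilution is the overall factor, so it is applied once, and 1 μg/mL equals 1 mg/L.

Carmoisine is 4 × 10 = 40 mg/L, and Ponceau 4R is 3 × 10 = 30 mg/L.

Report a total dye content of 70 mg/L.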